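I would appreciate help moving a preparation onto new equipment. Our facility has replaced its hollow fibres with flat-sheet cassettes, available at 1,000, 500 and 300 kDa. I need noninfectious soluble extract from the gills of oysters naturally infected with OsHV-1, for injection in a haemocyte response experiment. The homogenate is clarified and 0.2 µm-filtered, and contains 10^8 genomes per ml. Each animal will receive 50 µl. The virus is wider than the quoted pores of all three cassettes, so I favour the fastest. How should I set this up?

A membrane's rating is nominal, so a permeate can contain infectious particles wider than the quoted pores. With OsHV-1, even 750 kDa hollow fibres can let through around 5%. Similar passage in your cassette would leave 250,000 of the original 5 million genomes in each injection, potentially enough to kill just as many susceptible oysters. Let the infectivity of the permeate determine which cassette you use.

Try 500 kDa as your leading candidate. The evidence behind it is slim and comes from one maker's fibres receiving partly cleared feed, so calibrate your cassettes as follows.

1. Keep back some homogenate. Send about 10 ml, or the smallest volume your holder allows, down the three cutoffs from loosest to tightest. Concentrate tenfold each time, save a permeate sample and pass the rest on.
2. Make the fractions back up to the starting volume with virus-free seawater so that they are comparable.
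3. Run qPCR on everything. Log reduction is log10(feed concentration/permeate concentration), which makes 95% removal just 1.3 logs. Then multiply copies per ml by 0.05 ml to get the more useful figure, the dose per oyster.
4. Stain samples with SYBR Gold on 0.02 µm filters and count by epifluorescence. If particles roughly match genomes, free DNA is an unlikely explanation. Phages fluoresce too, so use this only as support.
5. Most importantly, inject susceptible oysters with each fraction and follow survival alongside feed and seawater groups. Assume that a permeate with any qPCR signal is infectious until it behaves like seawater in a test where the feed kills.
6. Refilter or step down if infectivity persists. Keep the loosest cassette that passes, because tighter ones will probably cost you gill protein.

Finally, repeat the checks on permeate made directly from full-strength homogenate. Bear in mind that surviving animals do not establish that every virion was removed.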